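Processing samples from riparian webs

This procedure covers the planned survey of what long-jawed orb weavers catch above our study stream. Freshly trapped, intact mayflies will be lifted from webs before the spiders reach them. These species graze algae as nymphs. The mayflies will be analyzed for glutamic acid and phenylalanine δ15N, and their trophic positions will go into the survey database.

1. Read the label to see whose tissue was analyzed. Streamside spiders seem to add unusually little to the difference between these amino acids, so their tissue gets a separate term. These samples are uneaten mayflies and contain no spider step.
2. Take 3.4‰ as the producer difference, because the nymphs built their protein from algae.
3. Calculate TP = 1 + (δ15N_Glx − δ15N_Phe − 3.4) / 7.64, since ordinary enrichment holds for algae-grazing stream insects.
4. Enter that value and its uncertainty in the database without adjustment.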